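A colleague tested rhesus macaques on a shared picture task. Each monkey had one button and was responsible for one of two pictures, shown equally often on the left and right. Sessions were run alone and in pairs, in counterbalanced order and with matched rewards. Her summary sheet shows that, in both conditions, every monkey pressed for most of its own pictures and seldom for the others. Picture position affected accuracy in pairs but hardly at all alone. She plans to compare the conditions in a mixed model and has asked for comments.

Go ahead with the planned model, using the sessions already collected. The main danger in this design arises when monkeys accustomed to two-choice trials press their remaining button for every picture. They then score 50% on both compatible and incompatible trials, and the forced solo zero makes any paired effect look social. Such animals need go/no-go training before the comparison means anything. Her summary rules this out, because every monkey seldom pressed for the other picture, even when alone.

The analysis can follow the ordinary steps.

1. Label each trial as compatible if the picture appeared on the side of the button assigned to it, and as incompatible otherwise. Keep the same labels for solo sessions.
2. Score presses to the monkey's own picture and waits through the other picture as correct.
3. Report absolute accuracy by monkey, condition and compatibility. Include the existing response rates so that readers can see that the baseline worked.
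4. Fit a binomial mixed model with compatibility, condition and their interaction as fixed effects. Include a random intercept for monkey, and random slopes if the data support them.
5. Give the compatibility effect in each condition and the interaction, all with confidence intervals. Significance in one condition and its absence in the other does not itself establish a difference.

If the interaction holds, she can conclude that picture position mattered more with a partner present. Claiming that the monkeys represented each other's actions takes one more condition, a matched nonsocial control, because anything active in the neighbouring place might encourage a monkey to code its own button as left or right.

Other groups have had mixed outcomes with these tasks. She should say so briefly, and plot each monkey's effects to check that the pattern is shared across her animals.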